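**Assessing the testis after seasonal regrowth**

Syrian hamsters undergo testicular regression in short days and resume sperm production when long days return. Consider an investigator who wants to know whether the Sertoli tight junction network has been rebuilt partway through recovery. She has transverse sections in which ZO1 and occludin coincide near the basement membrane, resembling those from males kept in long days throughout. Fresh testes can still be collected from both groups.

A thin slice through a fishing net yields a row of cut threads, whether or not the net has holes torn in it. Sertoli junctions, which spread parallel to the tubule wall, pose the same difficulty. Basal colocalization establishes the position of the proteins, but it can persist in a network that is largely in pieces. Continuity must be judged from surface views of whole-mount tubules.

The following conditions work for ZO1 in mice. They should be checked on long-day hamster tubules, as should each antibody.

Remove the tunica albuginea and gently tease out the fresh tubules in PBS. Loosen interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature. Wash, then fix for 5 hours at 4°C in PBS containing 1% paraformaldehyde and 2 mM CaCl₂. Wash again and permeabilize for 25 minutes with 0.25% Triton X-100 and 0.05% Tween 20 in PBS. After another wash, block for 1–2 hours with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS. Apply ZO1 antibody overnight at 4°C, ideally with WT1 antibody to identify Sertoli nuclei. Wash, incubate with secondary antibodies for 1–2 hours, wash and mount.

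Imaging is the decisive step. Acquire a confocal stack through the junctional layer facing the objective and make a maximum-intensity projection. Stop short of the opposite wall, whose strands could be superimposed on real gaps. A rebuilt network appears as joined lines around neighboring cells, whereas an incomplete one appears as separate fragments. Survey several regions per animal, since the pattern varies with stage. Broken outlines in long-day controls processed alongside point to preparation damage.

Evidence on how often sections conceal fragmentation is thin, and sectioning the other testis allows a direct check. Whole mounts may miss mild defects, and reduced germ cell numbers may influence the pattern. Even continuous ZO1 does not establish a restored seal, which requires a tracer test in separate testes.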